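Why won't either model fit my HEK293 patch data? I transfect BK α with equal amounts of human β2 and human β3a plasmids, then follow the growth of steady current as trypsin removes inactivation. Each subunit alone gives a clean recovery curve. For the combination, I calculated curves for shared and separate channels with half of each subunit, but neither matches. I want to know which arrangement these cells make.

Question the assumed half first, because equal DNA need not give equal incorporation. In oocytes, human β2 almost completely masks equimolar mouse β3a, although that β3a expresses well alone. The cause is unknown, so measure the imbalance in your own system.

Keep α and β2 fixed, and try β3a excesses of 4, 8, 12 and 24, balancing total DNA with empty vector. That range comes from oocytes, so adjust it until you get intermediate slow tails. Use the same plasmid preparations and cell batch.

For each excess R, calculate the effective β2 share as p = s/(s + R), with s a single unknown common to all transfections. Fit the normalized recoveries together, once per model:

- Shared channels predict [1 − pa − (1 − p)b]^4.
- Separate channels predict p(1 − a)^4 + (1 − p)(1 − b)^4.

Here a = exp(−t/τ2) and b = exp(−t/τ3) come from your own controls, which must show distinct digestion rates and exponents near four. Do not borrow mouse kinetics, since human β3a inactivates more slowly and less completely, and allow for its initial steady current. Trust a model only if one s fits every ratio.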